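A yeast biologist would assume that stripping lysines from a fluorescent reporter merely spares it from disposal when its synthesis stalls. Yet the stripped protein also accumulates poorly, possibly through misfolding, and plain extracts show none of the expected aggregates.

Modellers likewise shuffle a simulated neural network's connections to erase what it has learned. This probably also destabilises activity by leaving some neurons short of inhibition, so learned wiring gets too much credit. Both interventions seem to do a second, unrequested job.

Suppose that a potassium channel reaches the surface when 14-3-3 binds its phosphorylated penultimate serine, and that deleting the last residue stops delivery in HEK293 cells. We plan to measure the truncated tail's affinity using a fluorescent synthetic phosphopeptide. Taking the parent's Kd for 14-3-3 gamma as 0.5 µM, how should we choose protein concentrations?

This edit also touches a shared part, so its effects can compound. The last residue serves both 14-3-3 and the kinase. Cells suffer both losses, but synthesis supplies the phosphate, so guessing from delivery can overestimate Kd tenfold or more.

In such tails, an apparent knockout weakens phosphopeptide binding only about 3- to 23-fold, and can still outbind a related, working tail. Scale from the parent and expect roughly 1.5 to 12 µM. Titrate 10 nM peptide with 1 nM to 100 µM protein, and measure phosphorylation separately in a short kinase reaction.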